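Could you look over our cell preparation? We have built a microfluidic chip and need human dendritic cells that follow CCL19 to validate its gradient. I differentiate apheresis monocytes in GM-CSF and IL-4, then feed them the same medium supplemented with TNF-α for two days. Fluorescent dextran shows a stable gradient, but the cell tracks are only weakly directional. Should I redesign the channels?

Leave the chip alone until you have tried cells matured without IL-4. That cytokine blunts TNF-α's induction of CCR7, which your cells need to sense CCL19. Omitting it from the feed probably won't do, because a residue of 1 ng/mL still inhibits. Before maturation, centrifuge the whole culture, discard the supernatant and rinse the cells three times with a full tube of unsupplemented RPMI. Give them 48 hours in RPMI with 10% serum and only GM-CSF (1000 U/mL) and TNF-α (20 ng/mL). This advice rests on limited work, so track your old preparation alongside.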